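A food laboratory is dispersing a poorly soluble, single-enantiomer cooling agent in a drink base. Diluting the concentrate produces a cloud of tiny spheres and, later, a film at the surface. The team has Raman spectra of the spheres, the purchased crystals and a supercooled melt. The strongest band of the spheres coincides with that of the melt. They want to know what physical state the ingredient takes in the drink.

Most people would assign the spheres to whichever reference has the nearest band. Consider, though, how the data arise.

Band position reflects a bond's local surroundings. An unmeasured crystal packing can give that bond the same frequency as the melt. Near this band, the signal is

S = aM + bC + cP,

where M, C and P are the melt, purchased crystal and unknown polymorph profiles, and a, b and c are their contributions. If P ≈ M, then

S ≈ (a + c)M + bC.

The apparent amorphous contribution is therefore a + c, even when a is zero. Roundness cannot separate the terms, because crystals can inherit a droplet's outline.

Two further observations are needed. First, compare whole spectra, including 2850–3100 cm⁻¹, where P may differ from M. Second, and decisively, measure something that requires order. Enantiopure crystals lack inversion symmetry and can generate second harmonic light, whereas bulk amorphous material cannot. Look for a narrow peak at half the laser wavelength, rotating the polarization.

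Since c can vary with place and time, test wet cloud and film separately and repeatedly. Assign "amorphous" only with a full spectral match and no detected order.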